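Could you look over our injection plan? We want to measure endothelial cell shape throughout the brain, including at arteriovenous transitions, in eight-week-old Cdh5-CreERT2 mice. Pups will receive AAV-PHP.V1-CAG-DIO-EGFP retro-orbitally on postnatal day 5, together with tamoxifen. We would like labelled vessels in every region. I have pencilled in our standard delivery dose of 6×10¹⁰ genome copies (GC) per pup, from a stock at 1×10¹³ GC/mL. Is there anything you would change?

Your cassette carries only EGFP, and that settles the dose question. With KRAS(G12D) in the same vector and pups, rare transduction events seed arteriovenous malformations, so a delivery dose can be lethal and adult studies start near 3×10⁷ GC. A fluorescent reporter does not initiate those lesions. You want broad coverage, which is what your standard dose is for, so keep it.

1. Mix three parts stock with two parts PBS containing 0.001% Pluronic F-68, giving 6×10¹² GC/mL.

2. Inject 10 µL per anaesthetised pup, and give 100 µg tamoxifen in corn oil subcutaneously before returning it to the dam.

3. Include Cre-negative littermates to reveal any expression that does not depend on Cre.

4. Monitor recovery and growth as you normally would, and base your numbers on routine losses and variation between animals.

5. Check regional coverage in the first brains at eight weeks, since AAV genomes are diluted as endothelial cells divide. A junctional counterstain will help you outline neighbouring labelled cells.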